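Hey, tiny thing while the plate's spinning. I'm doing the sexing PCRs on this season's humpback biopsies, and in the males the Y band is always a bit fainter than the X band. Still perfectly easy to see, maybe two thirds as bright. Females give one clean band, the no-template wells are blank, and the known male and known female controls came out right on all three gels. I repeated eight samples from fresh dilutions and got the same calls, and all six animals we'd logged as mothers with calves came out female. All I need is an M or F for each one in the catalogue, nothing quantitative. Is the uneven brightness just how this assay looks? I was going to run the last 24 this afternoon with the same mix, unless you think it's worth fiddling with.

Yes, that's normal, and I'd run the last 24 with the same mix. The X and Y products rarely amplify equally well, so a consistently fainter Y band is common in these assays. Your controls, repeats and known mothers all agree, and a band two thirds as bright is plenty for an M or F call.

Keep the same controls on the gel, and just repeat any sample whose X band is itself very faint before calling it female, since a weak reaction could hide the Y.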